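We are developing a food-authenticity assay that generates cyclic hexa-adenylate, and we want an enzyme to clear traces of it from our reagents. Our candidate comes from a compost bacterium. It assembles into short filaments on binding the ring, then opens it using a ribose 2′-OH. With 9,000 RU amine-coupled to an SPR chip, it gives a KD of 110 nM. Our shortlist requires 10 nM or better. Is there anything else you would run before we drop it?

SPR records mass leaving the surface, whether that mass is intact ligand or cleaved product. At 9,000 RU, your subunits may be close enough to build working filaments, adding turnover to the apparent off-rate. That can weaken the measured affinity by more than tenfold, so your candidate might still qualify.

Above all, repeat the measurement with less protein on the chip. Prepare about six surfaces, halving the coupling concentration from 1 µM down to roughly 30 nM. Order the fully 2′-fluoro ring, establish by HPLC that your enzyme cannot open it, and run both rings on all six.

Graph each fitted KD against immobilised RU. If cutting is responsible, the natural ring's KD will descend to a plateau as loading decreases, while the fluorinated ring's stays level. Judge the candidate on that plateau, checking that the two rings agree. Should you lose signal first, treat the last reliable KD as an upper bound and the analogue as an imperfect stand-in. There is too little evidence across enzymes to predict your shift without measuring it.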